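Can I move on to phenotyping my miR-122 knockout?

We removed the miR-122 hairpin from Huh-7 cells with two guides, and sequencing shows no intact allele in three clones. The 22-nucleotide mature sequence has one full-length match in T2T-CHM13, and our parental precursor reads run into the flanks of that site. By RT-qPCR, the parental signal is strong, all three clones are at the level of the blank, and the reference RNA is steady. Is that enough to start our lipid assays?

Yes, go ahead. A confirmed deletion can leave a microRNA behind when some other locus also makes it. That concern arises especially with very short sequences, such as miR-1275 and miR-4466, which are annotated on chromosome 6 but also match transcribed ribosomal repeats that older assemblies largely omit. Even for those, a match only identifies a candidate source, and findings differ between labs, so people have to check the mature RNA in their own clones.

Your sequence has a single full-length match in a complete assembly that includes those repeats, and your precursor reads tie production to that site. Deleting it should remove the microRNA. You have also measured the mature product and found it gone, so the ordinary reading is right and these are knockouts. There is no reason to build a custom reference or collect nascent transcription data.

Run the lipid assays on all three clones alongside parental cells, matching passage, density and medium. Treat each clone as a biological replicate, and look for effects that the three share, since individual clones can have quirks of their own.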